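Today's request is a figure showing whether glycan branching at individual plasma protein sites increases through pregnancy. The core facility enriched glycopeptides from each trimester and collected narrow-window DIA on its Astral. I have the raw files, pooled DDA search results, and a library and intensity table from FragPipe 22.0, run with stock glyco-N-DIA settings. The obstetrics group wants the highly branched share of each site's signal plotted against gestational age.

First I must compare the library with the accepted DDA identifications. I'll collapse both to distinct peptide-glycan pairs and compute retention = exported pairs / identified pairs, in total and for every composition. Any composition at zero gets checked against the builder's UniMod table.

The reason is that these settings discard glycans lacking a UniMod identifier at export, potentially approaching half of what was identified. That could distort both the numerator and denominator of my branching share. No amount of further DDA or glycan-list expansion brings them back.

To see each site's fuller repertoire, I'll put the DIA spectra straight through Byonic with MS1-derived precursors (two per scan, 10 ppm precursor error, 20 ppm fragment error, 1% FDR per run). Passing them to MSFragger as DDA would yield almost nothing. Key assignments need a look at Y ions and isotopes, as two fucoses sit just 1.02 Da from one sialic acid.

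If forms are missing, I can try a builder accepting arbitrary masses. That remedy is untested, so I'll recalculate retention and confirm they receive intensities. Failing that, my caption must say the shares describe a subset.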